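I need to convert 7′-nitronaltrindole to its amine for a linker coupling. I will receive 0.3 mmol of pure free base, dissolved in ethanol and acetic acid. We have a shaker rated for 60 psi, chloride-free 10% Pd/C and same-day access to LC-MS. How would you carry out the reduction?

With a many-functioned molecule on an active catalyst, I first ask whether the medium could join in and create another product. Even the mild acidity of a plant extract can turn arogenate into phenylalanine.

For your compound, the relevant side reaction occurs in HCl buffer, where hydrogenation can give a monochlorinated amine (+34 Da), probably substituted on the phenol ring and easily assumed to be over-reduced material. Whatever its mechanism, it requires chlorine, and your substrate, solvents and catalyst supply none.

Go ahead with an ordinary hydrogenation of the solution as supplied. Add the catalyst under nitrogen, shake under hydrogen until the nitro compound is gone, and filter, keeping the cake wet. Confirm the amine at 430.21 and work it up for coupling as usual.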